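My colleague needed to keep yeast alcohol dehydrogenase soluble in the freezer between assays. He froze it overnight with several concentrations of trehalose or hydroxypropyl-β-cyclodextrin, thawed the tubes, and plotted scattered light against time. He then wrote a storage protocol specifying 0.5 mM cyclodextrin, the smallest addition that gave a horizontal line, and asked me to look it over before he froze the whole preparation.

Most people would likewise start with whichever dose stops the rise. However, enzyme that precipitated during freezing also gives a horizontal line once its particles cease growing. Such small additions protect some proteins and leave others almost entirely insoluble, so his recovery is unknown. He should spin the thawed samples and calculate loss as 1 − A/A₀, comparing supernatant absorbance with never-frozen enzyme. Both series should extend to tens or hundreds of millimolar. The protocol should specify an additive and dose that bring loss to zero, which could turn out to mean trehalose.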